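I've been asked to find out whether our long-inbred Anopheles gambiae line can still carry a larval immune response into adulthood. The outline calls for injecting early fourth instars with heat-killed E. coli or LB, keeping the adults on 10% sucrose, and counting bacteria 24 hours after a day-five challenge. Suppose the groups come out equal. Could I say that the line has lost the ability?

I would be declaring a capacity missing on the strength of a trigger that may be gone long before I test it. Where a response needs sustained prompting, a vanished trigger and an unresponsive animal give the same reading. My dead bacteria could be broken down before the adults emerge, and I might write off a perfectly competent line.

So no, I couldn't. Heat-killed E. coli gives essentially no adult protection even in A. gambiae that respond well to live cells or undegradable beads, probably because the stimulus must outlast metamorphosis.

I'll build the test around live E. coli, about 34,000 colony-forming units in 69 nL, and add a microsphere group. A tetracycline-sensitive larval strain, a resistant challenge strain and tetracycline plates will exclude carryover. A responsive line should show loads down by roughly 60% or more. If neither live cells nor beads protect, I'll check delivery before blaming the line.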